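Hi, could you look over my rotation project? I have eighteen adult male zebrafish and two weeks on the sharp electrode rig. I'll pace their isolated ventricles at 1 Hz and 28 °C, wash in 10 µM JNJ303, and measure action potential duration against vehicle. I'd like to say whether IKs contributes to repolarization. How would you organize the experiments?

Change blockers first. Your JNJ303 dose prolongs zebrafish action potentials yet hardly touches expressed zebrafish Kv7.1/KCNE1, so it cannot identify IKs. It probably hits something else.

Give 10 µM E4031 for 30 minutes, take a fresh baseline, then add 100 µM chromanol 293B for another 30. Include time-matched hearts receiving each drug alone. Look for greater percentage APD80 prolongation under E4031, which is supporting evidence only, and a longer phase 3 (APD80 minus APD25). Confirm zebrafish channel block in oocytes.

If all three line up, credit IKs. Otherwise, report prolongation without naming a current.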